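Double tagging is supposed to let one track two proteins as they go about their normal work. I have been reading that in budding yeast, C-terminal tags on both Arg2 and Arg5,6 can leave cells dependent on supplied arginine, though each is harmless alone. Possibly their enzyme assembly can absorb only one disturbance.

What strikes me is that the Arg5,6 tag isn't even on the part that binds Arg2. Avoiding the known interface doesn't guarantee that a tag is out of the way.

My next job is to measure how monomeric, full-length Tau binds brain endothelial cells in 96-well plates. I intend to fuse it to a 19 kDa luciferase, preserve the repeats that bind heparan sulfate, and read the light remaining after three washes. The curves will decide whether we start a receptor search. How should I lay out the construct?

I too would be placing a tag by an incomplete map, where it could spoil an uncharted contact. Tau's repeats are my known interface, and cell attachment is my equivalent of growth without arginine. Interference would lower the curve, and we might cancel a worthwhile search. With only one tag, though, I need to compare positions where the yeast workers compare combinations.

Tau's distant N-terminus looks inviting, but the 27 kDa enzyme APEX2 placed there removes detectable binding to neuroblastoma cells, probably by burying a membrane-binding region. My smaller enzyme and different cells may behave otherwise, so I will favour the C-terminus and build both. I will titrate them and free luciferase around 200 nM for 30 minutes at 4 °C, correct for each preparation's light output per mole, and subtract the free enzyme signal. The fusion with a rising net curve becomes my probe.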